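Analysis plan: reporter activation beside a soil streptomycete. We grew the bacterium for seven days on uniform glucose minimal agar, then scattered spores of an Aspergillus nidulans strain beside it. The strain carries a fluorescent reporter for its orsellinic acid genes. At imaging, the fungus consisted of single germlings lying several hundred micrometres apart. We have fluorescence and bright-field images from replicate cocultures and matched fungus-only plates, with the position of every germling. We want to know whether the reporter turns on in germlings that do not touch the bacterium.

The natural first choice is to compare fluorescence with and without the bacterium on the existing plates, and that is what we will do.

Uniform nutrient agar can mislead when a fungus has grown into a dense mat. Induction is then barely visible, possibly because so many cells share the inducer, and the remedy is to feed each organism from a small plug in agar without added carbon or nitrogen. Our fungus was imaged as widely separated germlings. It was already sparse, so the medium needs no change.

1. We will outline germlings in the bright-field images, so that dim ones are as likely to be included as bright ones.
2. We will exclude any germling touching a bacterial filament, making that decision before viewing its fluorescence.
3. For each remaining germling, we will subtract local background from mean fluorescence and record the distance to the bacterial edge. On control plates, we will measure from the equivalent position.
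4. We will group germlings into distance bands fixed in advance and take the median for each band on each plate.
5. We will report the difference between cocultures and controls in each band, with a confidence interval. Plates will be the replicates, because germlings on one plate share an environment.
6. To exclude contact through filaments that we missed, we will repeat the exposure with sterile-filtered bacterial supernatant, using uninoculated broth as the control. The response may be weaker.

Fluorescence above the controls that declines with distance will support a diffusible signal, particularly if the filtrate also works. If there is no difference, we will report that induction was not detected at this time and under these conditions. Any claim about orsellinic acid itself will require LC-MS, and none of these results will establish that the signal acts at a distance in soil.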